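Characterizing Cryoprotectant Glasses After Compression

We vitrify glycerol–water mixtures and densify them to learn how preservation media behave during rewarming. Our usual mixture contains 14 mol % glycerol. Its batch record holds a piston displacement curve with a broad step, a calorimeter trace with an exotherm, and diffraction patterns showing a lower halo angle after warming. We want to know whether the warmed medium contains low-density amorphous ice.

The batch record cannot answer this, because a glass that simply loses its densification on softening can give the same signals as a polyamorphic one. Establish whether there are two glass transitions or one.

1. Prepare pure water, several mixtures bracketing 14 mol %, and a concentrated reference. Glycerol's crossover is estimated at 10–15 mol %, but results from different labs are mixed, so check it for our preparation.

2. Pressure-anneal each glass so that the dense state's transition becomes visible. Start by trying 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, and a quench. The temperatures in this entry come from LiCl work, so confirm that samples stay amorphous and adjust as needed.

3. Heat just through the first exotherm, stopping short of crystallization. Hold near 128 K for 30 minutes, cool, and rescan. The hold reveals a low-density transition that is otherwise easy to miss.

4. Magnify both traces and overlay the reference, since this is the deciding comparison. A separate, lower transition before the exotherm, with a different one in the rescan, indicates two glassy states. One large, reference-like transition in both indicates relaxation. Never judge from the rescan alone, because a polyamorphic sample can also give a large step there. Find the concentration at which the first scan loses its lower transition.

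5. Repeat at heating rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), using the onset Tg and gas constant R. The activation energy E offers a second clue, with rough guides of 20–40 kJ/mol for water-like glass and 60–90 kJ/mol for solute-dominated glass.

6. Measure diffraction about every 2 K to see the pathway. Coexisting halos and a jump favor polyamorphism, whereas a steady slide across about 10 K favors relaxation. Require agreement with step 4, because two broad halos can merge into one that seems to slide.

7. If relaxation is indicated, record that the glass relaxes continuously toward its ambient-pressure structure. Avoid the name low-density amorphous ice, which implies a distinct state. Until the tests are done, record the shift and only a provisional mechanism based on composition.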